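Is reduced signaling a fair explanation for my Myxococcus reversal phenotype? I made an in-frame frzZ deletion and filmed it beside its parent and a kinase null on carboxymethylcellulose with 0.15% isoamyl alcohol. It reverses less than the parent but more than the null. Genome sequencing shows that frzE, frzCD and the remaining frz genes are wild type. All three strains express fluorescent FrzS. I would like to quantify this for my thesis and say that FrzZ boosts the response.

Reversal counts arise when Frz signaling prompts a moving cell to exchange its leading and trailing poles. Isoamyl alcohol stimulates the pathway, and with the normal restraints in place, frequency climbs with dose and levels off.

A low count becomes ambiguous when an inhibitor, such as the FrzE receiver domain, has been disabled and the cells are strongly stimulated. That combination can shut reversals down, apparently by over-signaling. Your sequencing shows that the receiver domain and receptor are normal. The only missing part is FrzZ, an amplifier, so the straightforward interpretation applies and you can analyze the experiment as usual.

1. Use movies with frames about 15 seconds apart, following each cell for at least 10 minutes. Select isolated, moving cells by the same criteria in every strain.

2. Score the movies without knowing the genotype. Count a direction change only if FrzS switches poles with it, because stick-slip motion can otherwise pass for reversal.

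3. For each culture, calculate frequency as verified reversals divided by total tracked time. Leave cells with no reversals in the denominator.

4. Repeat on separate days with fresh cultures, and estimate the differences from both the parent and the kinase null, using cultures as your replicates. The first difference shows how much response is lost, and the second shows how much survives without FrzZ.

5. Compare cell speeds to check that a general movement defect is not affecting the scoring.

6. Put frzZ back at close to its native expression level and test whether the parental frequency returns at the same dose.

If the intermediate rate holds up and complementation works, write that FrzZ enhances the reversal response but is not essential for it under these conditions. Your chosen dose is appropriate, since it gives the parent a strong response against which to measure a partial loss.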